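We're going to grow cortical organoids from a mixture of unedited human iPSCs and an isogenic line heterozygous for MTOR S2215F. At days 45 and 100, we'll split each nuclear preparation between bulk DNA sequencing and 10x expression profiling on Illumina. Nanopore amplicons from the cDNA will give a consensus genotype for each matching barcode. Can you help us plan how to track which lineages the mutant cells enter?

Make each harvest's DNA the benchmark for its genotypes. In dysplastic patient cortex, your calling procedure can label several times too many nuclei as MTOR mutants, so it deserves testing in organoids.

Keep your barcode-matched calls, and produce a separate strict set using only UMIs that Illumina also detects for MTOR. For each set, calculate 1 − 0.5^n for every genotyped nucleus, with n its UMI count at the variant. Average these values and multiply by twice that harvest's bulk allele fraction. This approximates the mutant share you should see if the alleles are equally expressed.

Test both sets, since UMI matching is not a proven cure. A severalfold surplus calls for tighter read and UMI thresholds. If the strict set shows one, repeat the DNA measurement and process verified variant-free organoids from your unedited line. If there is a shortfall, treat nuclei with only reference reads as uncertain.

Then use strict calls to identify the lineages containing mutants at each age, recording lineages with few genotyped nuclei as undetermined.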